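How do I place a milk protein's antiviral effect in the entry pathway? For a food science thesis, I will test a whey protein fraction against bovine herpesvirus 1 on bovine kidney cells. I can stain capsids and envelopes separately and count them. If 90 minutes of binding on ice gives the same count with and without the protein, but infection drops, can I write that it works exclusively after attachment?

Not from that result alone. There is a precedent in cytomegalovirus, where PDGFR-alpha-Fc cuts particle retention on fibroblasts by half at 37°C but seems to leave cold binding intact. That cold evidence is slight and unmatched, and the discrepancy is not established for your system, so test it directly.

Split one virus stock among whey protein, buffer and an inactive protein, and incubate for two hours. Keep your 90-minute cold exposure, and add 20-minute exposures on ice and at 37°C, all at the same dose. Prepare duplicates, fixing one immediately and the other after a 100-minute warm chase with the treatment still present. Record total particles per cell and, as a separate measure of penetration, the share of capsids without envelope.

Should only the warm arm show an immediate shortfall, write that attachment is impaired. A shortfall needing the chase means bound virus detaches or is degraded. One visible after 20 cold minutes but not 90 means switching to the shorter assay. If none appears, keep your original assay and report a post-attachment block.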